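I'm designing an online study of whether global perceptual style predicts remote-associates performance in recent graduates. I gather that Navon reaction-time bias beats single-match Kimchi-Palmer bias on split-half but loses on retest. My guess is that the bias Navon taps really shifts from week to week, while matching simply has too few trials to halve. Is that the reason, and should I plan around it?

Yours is the likely explanation, but it isn't settled. With Navon blocks in a fixed order, practice or drifting speed could also raise odd-even agreement and depress retest while true bias stayed put.

Do plan around the pattern, which holds whatever its cause. In young adults, one-week retest is roughly 0.4 for Navon reaction-time bias and 0.7 for single-match bias. The opposing split-half gap is less firm. An enduring style calls for the repeatable score, because poor repeatability dilutes its association with problem solving. A low uncorrected split-half from a brief task does not cap that repeatability.

Randomly interleave 32 single-match and 32 free-choice trials. Each should have a 250 ms reference figure, a 250 ms gap, and two options that stay until the response. Your predictor is the median time for correct local single matches minus that for correct global ones.

The two tasks share little, so frame your prediction specifically around matching. Leave the causal story out of your rationale, and register single-match bias as the primary predictor.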